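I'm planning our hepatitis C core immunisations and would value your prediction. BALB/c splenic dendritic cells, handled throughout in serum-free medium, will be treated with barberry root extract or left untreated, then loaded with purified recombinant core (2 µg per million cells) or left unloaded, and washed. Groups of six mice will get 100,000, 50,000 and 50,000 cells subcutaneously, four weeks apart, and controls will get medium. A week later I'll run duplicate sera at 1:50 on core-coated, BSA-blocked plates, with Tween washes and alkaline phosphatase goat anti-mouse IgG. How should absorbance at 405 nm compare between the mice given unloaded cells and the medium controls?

I'd expect the two to be about the same, both close to background, whether or not the unloaded cells were treated with barberry. Neither group ever meets core, so there is nothing to prime core-specific IgG.

Could three injections of cells produce IgG that sticks to any protein-coated well? At 1:50 you will see some background from ordinary serum IgG, but the medium controls have that too. For the groups to separate, the cells would have to induce antibody against something on the plate or raise total IgG substantially. The usual way that happens is that dendritic cells grown in fetal calf serum carry bovine proteins into the mouse, and the resulting antibodies bind the BSA block. Yours are handled without serum throughout, which removes that source. And 50,000 to 100,000 washed cells a month apart is far too mild a stimulus to give much polyclonal IgG, while blocking and Tween washes will limit weak sticking.

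So the readings from those two groups should overlap, and a clear rise in the mice given loaded cells can be read as antibody to core.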